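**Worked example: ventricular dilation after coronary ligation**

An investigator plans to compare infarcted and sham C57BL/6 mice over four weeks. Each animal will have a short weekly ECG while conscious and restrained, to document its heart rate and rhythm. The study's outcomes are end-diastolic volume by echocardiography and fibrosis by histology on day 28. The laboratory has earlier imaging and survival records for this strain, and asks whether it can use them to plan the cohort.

Strain would need reconsidering if the aim were to detect a loss of heart rate variability. Restraint leaves C57BL/6 mice with SDRR and RMSSD so low that infarction changes them little. Such work favours C57BL/6 × 129 F1 hybrids, with baselines three to four times greater and falls of roughly 60–80%, although about half are lost after infarction. That pattern is not consistent across laboratories and should be confirmed by local pilot recordings.

Here, however, the outcomes are chamber volume and fibrosis. Neither measurement depends on how much RR intervals fluctuate in a restrainer, so C57BL/6 remains appropriate and the existing records are the right basis for planning.

The investigator should choose the smallest volume difference of interest and calculate group size from the earlier standard deviation. Dividing that size by the laboratory's own survival fraction gives the number to ligate. Animals are then randomised to ligation or sham surgery, and images and sections are assessed blind. The weekly ECGs can proceed as planned.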